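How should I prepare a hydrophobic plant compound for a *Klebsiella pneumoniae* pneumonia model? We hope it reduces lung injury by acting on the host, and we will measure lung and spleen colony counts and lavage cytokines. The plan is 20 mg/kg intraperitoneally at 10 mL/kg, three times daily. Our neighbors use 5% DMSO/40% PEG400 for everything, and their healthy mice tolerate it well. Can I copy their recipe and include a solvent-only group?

**Best answer:** Pick a vehicle that leaves your readouts alone, and only then worry about solubility. DMSO and PEG400 are anti-inflammatory, and both inhibit *Pseudomonas aeruginosa* at those strengths. Their mixture can lower organ counts and cytokines even when injected away from an infection. If it partly treats your solvent-only group, your compound has less injury to prevent, and the comparison can miss a real benefit. The animal evidence is limited to frequent dosing in a *Pseudomonas* burn model, so you need to check your own system.

1. Divide dose by dosing volume. Your 20 mg/kg at 10 mL/kg requires 2 mg/mL.
2. Dissolve sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin in sterile water at 10–20% w/v. Add dry compound, without a DMSO stock, and stir or sonicate.
3. Check pH and tonicity, sterile-filter the clear solution, and assay its concentration and stability.
4. If it will not dissolve, try a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or corn, sesame or cottonseed oil, by a suitable route. Never give these intravenously.
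5. Grow your *Klebsiella* strain with each excipient, with the complete vehicle and in medium alone, keeping nutrients equal. Follow the whole curve, since an overnight reading can miss slowed growth.
6. Compare blank vehicle with equal-volume saline in infected mice, using your intended route, schedule, colony counts and cytokines. This step matters most, and it applies to every alternative above. Tolerability in healthy mice says nothing about masking, and a growth curve cannot detect effects on the host. Accept the vehicle only if any shift is small relative to the benefit you expect.
7. Include both saline and vehicle groups in the main experiment.

If nothing works without DMSO or PEG, use the lowest concentration, volume and number of doses you can. Then calculate group sizes from the smaller treatment window that remains in vehicle-treated animals.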